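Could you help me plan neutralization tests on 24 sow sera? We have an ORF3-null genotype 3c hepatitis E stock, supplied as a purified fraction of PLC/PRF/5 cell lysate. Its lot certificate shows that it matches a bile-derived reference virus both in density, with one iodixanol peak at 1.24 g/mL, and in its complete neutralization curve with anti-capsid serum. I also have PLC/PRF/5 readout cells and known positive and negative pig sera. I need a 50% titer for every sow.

You can use this stock as supplied in an ordinary focus reduction assay. Trouble arises with ORF3-null virus taken from PLC/PRF/5 supernatant, which retains an envelope and needs deoxycholate before antibodies can reach its capsid. Your lot is already as dense and as neutralizable as the naked virus found in bile. That match shows that its capsid is exposed, so detergent is unnecessary.

1. Titrate a thawed aliquot on your own readout cells. Work in focus-forming units, because RNA copies do not translate into the same infectious dose for mutant and wild type.
2. Prepare fourfold dilutions of each serum in replicate, for example from 1:20 to 1:20,480 after virus is added. Include your positive and negative sera, virus-only wells and uninfected wells.
3. Add a fixed, countable dose to each dilution. Pilot about 100 focus-forming units per well and 1 hour at 37°C with the controls before committing the sow samples.
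4. Transfer the mixtures to the cells, culture for your usual focus development period, then fix, stain for capsid protein and count. Staining for ORF3 would miss this virus.
5. Accept a plate if its monolayers are healthy, the negative serum stays near the virus-only count, and the positive serum gives a clear dose response.
6. Divide each mean count by the virus-only mean. Fit this fraction against log dilution and report the reciprocal dilution at which it equals 0.5. Report sera that never halve the count as below the starting titer, and dilute further any that still neutralize at the last step.

Describe the results as neutralizing titers against nonenveloped virus, since they do not demonstrate protection against the enveloped form in blood. The certificate applies to this lot, so check density and neutralization again when you replace it.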